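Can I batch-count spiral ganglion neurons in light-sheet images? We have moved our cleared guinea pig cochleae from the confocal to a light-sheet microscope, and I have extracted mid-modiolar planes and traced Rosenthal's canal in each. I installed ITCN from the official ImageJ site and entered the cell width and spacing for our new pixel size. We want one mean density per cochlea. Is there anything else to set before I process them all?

Yes, you need a detection threshold, which your download reportedly does not offer. It runs at 0.0 whichever microscope supplies the images, so expect overcounting. Get the other ITCN version, from UC Santa Barbara, and start at 0.1. Confocal counts made at 0.0 run about 1.6 times too high and can be roughly rescued by multiplying by 0.63, but that figure has limited support and your optics need their own. Have identical areas from all turns counted blind by hand, then multiply your counts by the manual total divided by the automated total.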